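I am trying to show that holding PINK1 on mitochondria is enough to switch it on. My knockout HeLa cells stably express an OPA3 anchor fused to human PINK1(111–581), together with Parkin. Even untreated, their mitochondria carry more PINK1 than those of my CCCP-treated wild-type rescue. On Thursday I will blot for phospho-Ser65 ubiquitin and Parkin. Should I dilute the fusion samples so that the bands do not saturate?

Load them undiluted, because you may see no phosphorylation even after CCCP. Despite reports of Parkin recruitment by anchored fusions, activity is better predicted by delivery through TOM and an intact helix, beginning at Ile111, packed against the C-terminal extension. You kept the helix, but your anchor bypasses TOM.

Compare your fusion with HSP60-presequence PINK1(111–581), wild type and inactive D384A after three hours of vehicle or 10 µM CCCP. Expect clear signals only from the depolarized HSP60 and wild-type samples. Evidence is limited and labs differ, so check, and titrate expression if your fusion signals.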